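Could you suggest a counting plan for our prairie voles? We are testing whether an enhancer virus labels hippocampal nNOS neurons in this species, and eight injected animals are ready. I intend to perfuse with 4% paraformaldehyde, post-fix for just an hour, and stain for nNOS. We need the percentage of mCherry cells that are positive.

Your perfusion already exposes the tissue to 4% paraformaldehyde, which could hide around half the positive somata despite the short post-fix. Instead, immerse fresh blocks briefly in 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4. Pilot one, two and four hours at 4°C, keeping the shortest that preserves morphology and mCherry. This rests on limited mouse evidence, so stain 4% blocks alongside. Report 100 × double-positive somata / all mCherry somata per vole as a minimum, since some cells stain only in processes. Pyramidal cells may stain too, making them unsuitable negative controls.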